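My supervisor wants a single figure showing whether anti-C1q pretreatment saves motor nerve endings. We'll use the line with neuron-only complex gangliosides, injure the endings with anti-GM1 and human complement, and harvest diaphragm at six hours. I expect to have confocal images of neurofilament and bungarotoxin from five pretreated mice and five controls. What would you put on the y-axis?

Most people would first plot neurofilament intensity over the endplate. Here that can hide real protection, because injured endings often break up without losing their stain by six hours.

Plot the percentage of normal terminals instead. Define normal in advance as having distinct, unbroken branches. Find endplates using bungarotoxin only, then classify their terminals with the treatment concealed. Anything fragmented or unstained is abnormal, and bright fragments are no exception. For each mouse, divide the normal count by the total scored and multiply by 100. Compare the groups using one point per mouse.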